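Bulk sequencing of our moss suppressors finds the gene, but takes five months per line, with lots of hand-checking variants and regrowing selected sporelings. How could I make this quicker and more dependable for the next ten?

I'd sequence all ten suppressors and their parent now, at about 30×, while starting the crosses in parallel. Genes hit independently in two or more lines can go straight to validation, potentially saving you the wait for spores.

For lines that still need mapping, pool equal amounts of tissue from about 50 clearly suppressed sporelings as soon as they're scorable. A low-input library kit lets you skip regrowth, but keep a fragment of each as backup. If scoring is unreliable that early, retain one short retest, since misscored plants blur the peak.

Replace hand-checking with one script that subtracts parental variants, plots allele frequencies and annotates effects with SnpEff. In haploid pools, the cause should approach 100%. Test the script on a solved line, then confirm candidates by CRISPR in the unsuppressed parent.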